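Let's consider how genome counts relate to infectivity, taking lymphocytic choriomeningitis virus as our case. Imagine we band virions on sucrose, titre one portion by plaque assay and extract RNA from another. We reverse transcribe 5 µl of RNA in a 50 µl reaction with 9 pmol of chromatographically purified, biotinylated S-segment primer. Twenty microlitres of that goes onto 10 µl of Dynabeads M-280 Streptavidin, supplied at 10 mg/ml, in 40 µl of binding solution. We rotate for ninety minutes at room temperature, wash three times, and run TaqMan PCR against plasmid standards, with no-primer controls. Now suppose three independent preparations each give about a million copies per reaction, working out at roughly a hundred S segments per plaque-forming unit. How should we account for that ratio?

We should first ask whether the beads could hold all our cDNA, since unused biotinylated primer competes for the same sites. We load two fifths of the reaction, or 3.6 pmol of primer, onto 0.1 mg of beads. At roughly 200 pmol of single-stranded oligonucleotide per milligram, they can bind about 20 pmol, a margin of around fivefold. The purified primer brings little free biotin, and ninety minutes allows ample time for binding, so saturation is not depressing our count. The no-primer controls tell us whether nonspecifically primed cDNA survives the washes.

We can then consider what each assay counts. PCR scores any copied target sequence, whether or not its particle could infect. A plaque requires a particle with functional S and L segments, active polymerase and intact glycoproteins to enter a cell and sustain several rounds of spread. Arenaviruses package their segments imprecisely, so some particles carry extra S copies and others lack L. LCMV also readily makes defective interfering particles, some virions lose infectivity during handling and sucrose banding while keeping their RNA, and even competent ones do not all start a plaque. The ratio alone cannot apportion these contributions.

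We therefore take roughly a hundred S segments per plaque-forming unit as a real, reproducible excess of packaged RNA over plaque-forming virus, and an ordinary one for an enveloped RNA virus.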